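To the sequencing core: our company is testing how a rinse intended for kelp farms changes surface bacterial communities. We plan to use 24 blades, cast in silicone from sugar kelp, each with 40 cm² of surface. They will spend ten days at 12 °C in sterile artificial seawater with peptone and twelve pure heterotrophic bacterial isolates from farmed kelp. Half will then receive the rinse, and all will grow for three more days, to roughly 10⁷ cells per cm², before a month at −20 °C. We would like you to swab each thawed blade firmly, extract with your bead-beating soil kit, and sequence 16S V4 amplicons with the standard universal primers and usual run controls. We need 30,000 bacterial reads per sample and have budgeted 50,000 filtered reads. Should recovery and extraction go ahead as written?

With kelp and universal V4 primers, our first worry would be that firm swabbing and thawing release chloroplast and mitochondrial DNA, which could swamp the samples while the mock community and blanks look perfect. But these blades are silicone casts, in sterile artificial seawater with twelve pure heterotrophs. We have no kelp tissue or algae to supply organelle reads, so gentler recovery or blocking clamps would gain us nothing.

Could we instead have too little material? We expect 40 cm² × 10⁷ cells per cm² = 4 × 10⁸ cells per blade. Even 1% recovery gives us 0.01 × 4 × 10⁸ = 4 × 10⁶ cells, comfortably above where reagent contamination usually matters.

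Then we should ask whether processing treats rinsed and unrinsed blades differently. Freezing may rupture some cells, but we are collecting DNA, which should keep for a month, and both groups share that storage. The rinse might alter adhesion, which favours firm swabbing, while bead beating covers the tougher cells. Inhibitory residue seems unlikely after three more days of growth and a soil kit's cleanup. DNA from rinse-killed cells could soften a treatment difference, but both groups grow on to similar densities, and that possibility gives us little reason to change the extraction.

As for depth, we need 30,000/50,000 = 60% of filtered reads to be bacterial. With no host DNA, we expect nearly all of them to be, which is ample for twelve isolates.

So yes, we should go ahead with recovery and extraction as written, and we can be highly confident of meeting the bacterial read target.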